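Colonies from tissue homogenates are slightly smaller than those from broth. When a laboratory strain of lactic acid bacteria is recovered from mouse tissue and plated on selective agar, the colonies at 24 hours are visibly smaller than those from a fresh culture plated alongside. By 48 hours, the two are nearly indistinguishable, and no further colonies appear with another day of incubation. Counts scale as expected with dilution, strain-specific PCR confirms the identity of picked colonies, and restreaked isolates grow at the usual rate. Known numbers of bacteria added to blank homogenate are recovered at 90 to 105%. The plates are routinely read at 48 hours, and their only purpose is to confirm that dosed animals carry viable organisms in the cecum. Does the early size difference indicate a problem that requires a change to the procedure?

No, the procedure is fine as it stands. Bacteria recovered from tissue commonly take longer to start dividing than those from fresh broth, because they have to adjust from conditions in the gut to growth on selective agar. That short lag gives smaller colonies at 24 hours, and the difference fades as growth levels off.

The existing checks cover what could have mattered. Normal growth on restreaking shows that the effect is temporary, and the absence of new colonies after another day shows that the 48 hour reading is not missing slow starters. Proportional counts and 90 to 105% recovery argue against inhibition by the homogenate, while PCR confirms that the colonies are the dosed strain.

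Keep reading the plates at 48 hours. A line in the protocol saying that colonies from tissue may look small on the first day will save the next person from wondering about it.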